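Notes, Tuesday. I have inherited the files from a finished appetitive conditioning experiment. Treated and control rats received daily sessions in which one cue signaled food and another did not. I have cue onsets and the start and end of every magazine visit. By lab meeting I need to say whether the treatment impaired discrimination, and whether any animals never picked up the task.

Most people would run an ANOVA on time in the magazine. But a rat that checks repeatedly, or just arrives earlier, could know the cues well and look flat on time. Styles differ under identical training, and can shift across sessions and cohorts. A time ratio cannot recover learning expressed elsewhere, so I need three measures, weighted separately for each rat.

1. For each trial I'll extract entries, percentage time and cue duration minus first-entry latency. Trials without activity get zeros. A rat already inside at onset needs a fixed rule, so I'll count that as immediate arrival.
2. Each rat gets one matrix with three columns and a row per trial, covering both cues and all sessions. If discrimination appears late, early variance could dominate, and I'll consider one later window for everyone.
3. Within that matrix, I'll subtract each column's mean and divide by its standard deviation. Doing this by cue or session would erase the differences I want.
4. I'll run principal component analysis on each rat separately, without cue labels. Multiplying a trial's z-scores by the first component's loadings and summing gives PC1, which I'll sign so that higher means stronger approach.
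5. I'll average PC1 by rat, cue and session, then test group × cue and group × cue × session in a mixed ANOVA.
6. I'll analyze and report all three raw measures too, using them for overall response levels, which standardizing removes.

A group difference confined to raw measures would suggest changed style, while one persisting in PC1 would better support impairment. I'll only label a rat a nonlearner if every measure agrees.

The approach rests on one laboratory's work, its false-positive rate is untested, and individual loadings make rats imperfectly comparable. I'll inspect everyone's loadings and curves to confirm that PC1 tracks the clearest raw measure and isn't merely session drift.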